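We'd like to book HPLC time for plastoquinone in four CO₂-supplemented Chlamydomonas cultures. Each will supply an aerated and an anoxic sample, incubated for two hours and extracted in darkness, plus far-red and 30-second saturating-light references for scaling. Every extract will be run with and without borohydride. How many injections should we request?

The count depends on whether those references span your samples, since you are measuring a long treatment against a short one. Given time, a treatment can draw on reserves that a quick calibration misses. In Chlamydomonas, minutes of moderate light can reduce about two-thirds of total plastoquinone, against half in the reference, probably through exchange with stores. Following that up would mean booking a time course.

That overshoot arises under continued illumination, however, and your incubations are dark. Two hours of dark aeration lands near the oxidized reference, and dark anoxia near the reduced one, so ordinary scaling suits them.

Four cultures, four extracts each and two aliquots per extract make 32 injections. Book those with your usual standards, and normalize each culture to its own references as planned.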